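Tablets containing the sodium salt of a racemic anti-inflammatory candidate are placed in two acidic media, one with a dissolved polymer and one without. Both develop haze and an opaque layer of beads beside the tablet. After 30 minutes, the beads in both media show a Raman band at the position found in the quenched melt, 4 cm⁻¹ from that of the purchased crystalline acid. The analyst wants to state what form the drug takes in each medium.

**Question 1. What do these observations establish?**

They argue against the purchased crystal form as the main component. They leave other polymorphs open, because a different lattice can share a band with the melt, and droplets can crystallize without losing their bead shape. For now, the analyst can say only that the band differs from the reference crystal and fits either amorphous drug or another crystalline form.

**Question 2. Which measurement matters most, and which version suits this drug?**

An independent test of crystalline order matters most. Second harmonic generation detects crystals without an inversion center, but many racemates crystallize with one and would stay dark. The analyst should therefore use diffraction on wet material or rotate the beads between crossed polarizers. Bragg peaks or birefringent domains point to crystals, and Raman spectra from the same places distinguish precipitate from remaining salt. If second harmonic imaging is added, it requires varied polarization and a narrow peak at half the excitation wavelength, and darkness still cannot clear this racemate.

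**Question 3. How should the full experiment run?**

In each medium, collect the tablet face, haze and bead layer separately, from the first minutes to the end. Examine them at once, still wet, looking within and between beads because the medium can affect where crystals grow. Monitor pH in case the salt neutralizes the acid and redissolves them.

Compare entire spectra, including the C–H stretches at 2850–3100 cm⁻¹, with salt, melt and crystal references, averaging about five crystal orientations. Apply the order test to every sample. Follow up suspected new forms by powder X-ray diffraction, noting that drying may transform them, and run replicates because the form can vary.

A sample earns the label amorphous when it matches the melt throughout and shows no order. This mistake is known to be possible, but its frequency across drugs is unknown.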